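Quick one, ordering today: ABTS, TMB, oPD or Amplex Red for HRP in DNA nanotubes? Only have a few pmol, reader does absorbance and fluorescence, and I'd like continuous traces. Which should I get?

Get Amplex Red. Its fluorescent product lets you follow low picomolar HRP continuously, so a few pmol could cover hundreds of wells, and it works near pH 7.4, where DNA nanotubes are stable.

Start with 50 µM Amplex Red, 10 to 50 µM fresh peroxide and 10 to 100 pM HRP in 50 µL, using a black plate and your usual magnesium-containing buffer. Excite at about 540 nm, read at 590 nm every 30 seconds, and fit the early linear part. HRP-loaded origami can be several times less or more active than free enzyme, and it's hard to predict which, so run a dilution series of your tubes against free HRP-oligo before budgeting wells.

- ABTS is the best backup if you need simple absorbance kinetics, but it takes more enzyme and works best in acid.
- TMB is sensitive for stopped endpoints, but also prefers acid, and its charged product can interact with DNA. It may be especially slow with HRP in open tubes.
- oPD is less sensitive and more hazardous, so I'd skip it.

Add resorufin for a standard curve, anhydrous DMSO and some 3% peroxide to the order. Freeze the Amplex Red in single-use aliquots, protect it from light, and keep DTT and azide out of the assay. Include a no-enzyme blank, since the excitation light itself slowly generates signal, and a free HRP control. A little BSA, around 0.1 mg/mL, stops such dilute enzyme disappearing onto the plastic, but check that the nanotubes survive dilution, as tile-based ones can disassemble at low concentration.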